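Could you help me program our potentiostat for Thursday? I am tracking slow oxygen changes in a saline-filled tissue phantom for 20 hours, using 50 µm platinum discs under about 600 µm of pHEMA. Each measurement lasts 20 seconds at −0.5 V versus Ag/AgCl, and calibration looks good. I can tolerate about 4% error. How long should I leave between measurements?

Most people would allow a few minutes for oxygen to recover, but that can leave you with a false upward trend. With this coating, frequent pulses can boost the signal, by well over half in a day at 2-minute spacing.

Ration your pulses instead. At roughly 0.1% apiece, your 4% buys 40, or one every 30 minutes. I would program hourly readings, costing about 2%. That rate is uncertain, so first run three sensors on each schedule for 20 hours in air-saturated, protein-free saline at steady temperature, and wait longer if they climb too far.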